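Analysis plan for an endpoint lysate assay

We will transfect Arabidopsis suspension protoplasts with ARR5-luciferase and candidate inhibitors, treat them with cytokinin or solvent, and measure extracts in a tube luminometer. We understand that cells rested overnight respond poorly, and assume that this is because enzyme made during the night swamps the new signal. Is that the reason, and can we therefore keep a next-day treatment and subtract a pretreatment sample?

Overnight resting raises this reporter's basal light and severely reduces its induction. Enzyme build-up is plausible, but the plasmid could instead be losing responsiveness, which subtraction would not repair. We will therefore take baseline samples at about six hours and treat an hour later. Since the reporter alone responds weakly, one set will receive 0.5–2 µg of ARR2 plasmid per 3 µg of reporter, for a gain of around sevenfold or more. ARR2 conceals inhibition by ARR4, ARR7 and ARR15, so we will analyse each candidate with and without it and retain any that inhibits in either set.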